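A droplet of drug separating from solution can crystallise and stay perfectly round. Its Raman marker band can even match the melted drug, because an unfamiliar crystal form shares that position. An analyst using that band records crystals as amorphous.

On blots measuring how the enzyme TTLL11 modifies tubulin, the antibody also detects an unidentified protein running between the two tubulins. Measured together with them, it makes defective mutants seem active. In each case, one position has more occupants than the analyst supposes.

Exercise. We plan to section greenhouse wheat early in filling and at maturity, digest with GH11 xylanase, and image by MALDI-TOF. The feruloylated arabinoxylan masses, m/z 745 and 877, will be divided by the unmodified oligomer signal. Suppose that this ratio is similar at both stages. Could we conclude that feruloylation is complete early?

Solution. Identity again rests on one coordinate, so any unrecognised occupant will inflate the expected species. The two masses correspond to the marker band. The counterparts of the hidden crystal and the extra protein are the M+2 isotopes of acetylated oligomers at 743 and 875. These chiefly raise the young value, and can make a real developmental increase look flat.

The conclusion is therefore unsupported. Heavy acetylation in young wheat masks its weak feruloylated peaks after xylanase alone. Repeat both stages with xylanase plus an acetylxylan esterase shown to spare ferulate. Add enough to erase the 42 Da ladders in young tissue, and compare ratios only when 743 and 875 are absent and 745 and 877 remain.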